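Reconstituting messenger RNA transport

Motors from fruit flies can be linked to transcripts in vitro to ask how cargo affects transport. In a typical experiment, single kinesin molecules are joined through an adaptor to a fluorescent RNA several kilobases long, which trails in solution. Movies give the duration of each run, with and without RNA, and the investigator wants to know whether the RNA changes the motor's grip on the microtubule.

Each recorded run arises from one or more attachments, joined by gaps too brief to image. Bulky RNA slows diffusion after detachment and can favor rebinding, so runs may lengthen despite negligible drag and an unchanged grip. Score RNA-bearing and bare motors separately, then calculate p = 1 − τ_bare/τ_cargo, the share of escapes that rebinding would have to prevent. Kinesin-1 with 3 kb of DNA suggests a tentative lengthening of 35-50%, but RNA needs its own measurement. Before claiming tighter binding, test whether a shorter transcript or higher salt shrinks the duration ratio.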